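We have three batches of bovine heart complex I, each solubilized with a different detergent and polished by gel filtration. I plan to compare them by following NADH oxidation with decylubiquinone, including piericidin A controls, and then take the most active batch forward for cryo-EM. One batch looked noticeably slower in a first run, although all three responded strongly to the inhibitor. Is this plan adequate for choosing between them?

Go ahead with NADH, measuring all three batches under the same conditions with and without 1 µM piericidin. Deamino-NADH is needed when the source, such as Yarrowia, contains the alternative dehydrogenase NDH2, which can co-purify and imitate inhibitor-resistant complex I. Cattle have no NDH2, so that cannot affect your ranking.

Use 200 µM each of NADH and decylubiquinone, keep lipid and protein concentrations equal, and fit the linear decrease in A340 minus A380. Subtract the inhibited rates and choose the batch with the highest reproducible activity per milligram.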